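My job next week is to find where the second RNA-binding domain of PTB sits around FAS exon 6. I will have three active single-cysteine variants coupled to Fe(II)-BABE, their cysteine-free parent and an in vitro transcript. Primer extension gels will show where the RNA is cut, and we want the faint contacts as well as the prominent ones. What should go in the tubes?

My instinct is protein, RNA and buffer, but that overlooks a useful condition. PTB makes discrete, specific cuts on FAS in 9% HeLa nuclear extract with 1 mM ATP and 20 mM creatine phosphate. They are reportedly clearer there, though only on a passing observation, so I'll run both ways with RNA and conjugate concentrations matched.

Each condition needs a separate mock-conjugated, cysteine-free lane to divide by, after normalizing to invariant bands. I'll repeat the faint cuts, since some vary. If extract consistently lifts them further above background, I'll map in extract.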